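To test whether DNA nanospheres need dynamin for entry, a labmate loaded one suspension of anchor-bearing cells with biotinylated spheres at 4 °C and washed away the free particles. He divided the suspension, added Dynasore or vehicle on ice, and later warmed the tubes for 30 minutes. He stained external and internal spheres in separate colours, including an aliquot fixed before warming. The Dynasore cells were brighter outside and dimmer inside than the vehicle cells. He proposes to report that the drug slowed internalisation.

His reading is sound. Reduced uptake becomes ambiguous when cells meet an inhibitor before or during particle attachment, because the drug can then lower binding, even with synthetic anchors. Here the spheres were bound to a single batch of cells, and the excess removed, before any drug was added. Every tube began with the same load per cell and had no further supply. Spheres that fail to enter should therefore remain outside, as his staining indicates.

He can finish with the ordinary analysis.

1. Apply the same selection of intact single cells to every sample, and confirm that viability is comparable between drug and vehicle.

2. Subtract each channel's background using stained cells without spheres. Check that the aliquot fixed before warming has little internal colour, as expected if the external stain was saturating.

3. Subtract that aliquot's internal signal from each warmed sample to obtain the amount gained during warming.

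4. Calculate percent inhibition as 100 × (1 − internal gain with Dynasore / internal gain with vehicle).

5. Express each external signal as a fraction of the external signal before warming. Greater retention with Dynasore supports the internal measurement. The two colours should stay on separate scales because the dyes differ in brightness.

6. Repeat with independent cell preparations, calculate inhibition within each, and report the mean with its uncertainty. Individual cells from one tube are not independent replicates.

There is no need to adjust for initial binding or to build a curve of uptake at different particle loads. Dividing by the final surface signal would actually exaggerate the effect, since that signal is higher as a consequence of reduced entry.

He can state that Dynasore slowed internalisation of prebound spheres. As usual for a drug with off-target actions, he should describe this as consistent with a role for dynamin.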